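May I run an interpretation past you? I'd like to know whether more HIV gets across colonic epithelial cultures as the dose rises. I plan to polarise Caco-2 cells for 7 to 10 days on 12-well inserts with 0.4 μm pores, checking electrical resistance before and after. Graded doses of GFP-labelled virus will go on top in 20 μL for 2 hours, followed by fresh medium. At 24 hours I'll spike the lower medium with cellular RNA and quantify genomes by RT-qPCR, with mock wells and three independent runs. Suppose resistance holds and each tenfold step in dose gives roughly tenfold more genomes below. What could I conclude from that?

My first reading is that passage rises in proportion to dose, with a roughly constant fraction getting across an electrically intact monolayer.

I do wonder about the insert, since the virus has to cross that too. HIV is roughly 0.12 μm across, so it fits through 0.4 μm pores, though some will probably stick to the membrane. Could that create your trend? Every dose meets the same filter, and losing a fixed fraction would lower all the counts while leaving the tenfold steps intact. If binding sites filled up or pores clogged, I'd expect the relationship to bend, and yours stays proportional. So the filter could affect the absolute yield, but it doesn't explain away the dose response.

With clean mocks and agreement across the three runs, you can conclude that more HIV, measured as genomes, crosses these cultures as the dose rises, with no sign of saturation over the range tested. The stable resistance argues against gross barrier damage as the reason. I'd plot genomes recovered against input on log axes and report the slope, which should be near one.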